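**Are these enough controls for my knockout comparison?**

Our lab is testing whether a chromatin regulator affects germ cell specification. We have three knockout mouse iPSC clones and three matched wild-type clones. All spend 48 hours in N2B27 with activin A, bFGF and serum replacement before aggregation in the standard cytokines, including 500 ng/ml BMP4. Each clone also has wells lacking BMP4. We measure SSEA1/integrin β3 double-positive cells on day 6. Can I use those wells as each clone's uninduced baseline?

Yes, that baseline suits your protocol.

It becomes unsafe when cells are primed with both BMP4 and a WNT activator such as CHIR99021. Those cells may go on to form germ cell-like cells with no further BMP4, and in some lines extra BMP4 even reduces their number. The supposed blank could then be the most productive culture. Your 48-hour medium contains neither ingredient, so withholding BMP4 from the aggregates really does withhold the inducer. You have no reason to explore zero as a working dose.

Go ahead with the standard analysis. Gate on live single cells, place the marker boundaries with fluorescence-minus-one controls, and check that the uninduced wells have few double-positive events. Keep those boundaries fixed across genotypes. For each clone, show induced and uninduced values side by side, both as percentages and as cells per aggregate, since a knockout may also alter growth.

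Compare genotypes at 500 ng/ml across independent inductions, with the clone as your unit of replication. Finally, check Prdm1 and Nanos3 expression in sorted cells to confirm their identity.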